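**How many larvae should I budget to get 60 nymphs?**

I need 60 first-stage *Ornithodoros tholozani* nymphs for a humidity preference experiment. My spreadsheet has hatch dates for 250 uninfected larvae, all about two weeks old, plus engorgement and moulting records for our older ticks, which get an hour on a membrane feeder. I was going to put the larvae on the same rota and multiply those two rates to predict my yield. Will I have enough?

**Best answer:** Change the larval meal before forecasting anything. Larvae of this species feed poorly through membranes, apparently because they are so small, so your rota could yield hardly any nymphs.

Let them feed submerged in blood instead. At 14–32 days after hatching, drop five into each 1.5 mL conical tube containing 100 µL of heparinized bovine blood (*Borrelia*-negative by PCR and at most a week old). Keep the tubes in a 35°C bath overnight. Next morning, draw off the blood, give three phosphate-buffered saline washes, and blot on tissue. Store each fed larva in its own vented tube in the dark at 25°C and 80% relative humidity. Retry the others after a week.

Then calculate: larvae needed = 60 ÷ (fraction of exposed larvae that engorge × fraction of engorged larvae that moult).

Provisionally allow about three larvae per nymph, which makes 250 plausible. That allowance is rough and not based on larvae alone, and the best immersion time is unknown. Get your own fractions from a few timed tubes before scaling up.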